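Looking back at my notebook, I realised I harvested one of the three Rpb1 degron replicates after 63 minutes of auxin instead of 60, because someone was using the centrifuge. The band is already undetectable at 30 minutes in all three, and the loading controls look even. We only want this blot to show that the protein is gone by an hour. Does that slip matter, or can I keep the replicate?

Keep the replicate. Rpb1 was already undetectable at 30 minutes in all three, with even loading, so your conclusion that it's gone by an hour doesn't depend on those extra three minutes.

Leave the actual time in your notebook and label the time point as 60 minutes in the figure. If you show that particular replicate, you can mention the 63 minute harvest in the legend. There's no need to repeat anything.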